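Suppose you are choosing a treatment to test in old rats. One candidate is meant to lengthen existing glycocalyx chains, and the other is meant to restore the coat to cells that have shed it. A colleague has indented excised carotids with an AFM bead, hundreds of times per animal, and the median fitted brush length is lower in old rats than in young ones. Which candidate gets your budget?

You can't choose from that median. These arteries are patchworks, and a naked cell that stiffens under load still gets assigned a short brush. More naked sites will drag the median down without any chain shortening.

So fit two Gaussian components to log length and log deep-indentation modulus. Call the long, soft group covered. For each rat, calculate that group's share, and take length from that group alone. A smaller share favors restoring the coat, while shorter length favors lengthening it. These labels are only mechanical inferences, so check that they form distinct clusters and map into patches.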